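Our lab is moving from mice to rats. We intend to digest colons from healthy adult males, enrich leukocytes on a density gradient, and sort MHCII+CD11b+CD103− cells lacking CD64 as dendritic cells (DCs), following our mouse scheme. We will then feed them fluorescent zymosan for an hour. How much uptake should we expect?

Your definition is crossing into a species where you haven't established what else meets it. Markers often turn up in lineages that nobody examined, whose traits are then assigned to the intended cells. The mouse "kidney" gene-deletion driver γGT-Cre also acts in the spine, possibly causing deformities that get attributed to the kidney.

DCs should ingest little, but any macrophages escaping your CD64 exclusion would make them look greedy. In rats this is only a suspicion.

In mouse colon, about 30% of the conventional CD64−CD24+CD103−CD11b+ gate is CD14+, comprising CD26+ DCs and avidly phagocytic CD26− macrophages. Excluding CD64 retains the macrophages, and excluding CD14 sacrifices real DCs. So try CD14 and CD26 together, with antibodies validated for rat, and assay each fraction separately. If the pattern carries over, CD14+CD26− cells should be vacuolated and full of zymosan, while both CD26+ fractions should look dendritic and take up little.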